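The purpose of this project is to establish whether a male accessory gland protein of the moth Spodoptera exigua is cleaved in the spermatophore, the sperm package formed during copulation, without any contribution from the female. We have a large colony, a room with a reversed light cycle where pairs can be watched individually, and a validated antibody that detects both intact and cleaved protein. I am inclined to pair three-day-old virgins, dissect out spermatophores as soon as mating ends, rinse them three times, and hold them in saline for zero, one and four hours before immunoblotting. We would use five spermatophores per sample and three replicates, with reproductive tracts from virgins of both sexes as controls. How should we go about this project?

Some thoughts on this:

In moths, the spermatophore is assembled inside the female's bursa copulatrix from secretions that the male delivers during copulation. By the time a pair separates, our sample has therefore spent tens of minutes or longer inside her, beginning before its wall had set. The lepidopteran bursa can contain active proteases, so female enzymes, activators or cofactors could already be enclosed. Three rinses would clean the surface, but could not be trusted to remove anything trapped within.

Would the time course get around that? Cleavage at zero hours could have come from either partner. An increase over four hours in saline would show that the female need no longer be present, but an enzyme she had already supplied would give the same result. The virgin tracts do not settle it either. Intact protein in the male may simply reflect storage apart from his own protease, since the secretions mix only at ejaculation. The virgin female tract tests antibody cross-reaction, but an immunoblot for our protein says nothing about her enzymes.

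Cleavage during handling is a smaller concern, because the zero-hour sample provides a baseline and boiling in SDS should stop the reaction. Three pools of five are also adequate for seeing a clear conversion, and more replicates would not identify whose enzyme caused it.

We should therefore base the test on material that has never touched a female, since we can be quite sure that the original design risks crediting her contribution to the male. We would combine secretions from virgin males' accessory glands and the rest of the tract, including the ejaculatory duct, incubate them for zero, one and four hours beside accessory gland secretion alone, and compare the fragments with those in natural spermatophores. Matching cleavage would show that male components suffice, strongly supporting female-independent processing without excluding her help in real matings. No cleavage would be inconclusive, because the mixture might not reproduce conditions inside the spermatophore.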